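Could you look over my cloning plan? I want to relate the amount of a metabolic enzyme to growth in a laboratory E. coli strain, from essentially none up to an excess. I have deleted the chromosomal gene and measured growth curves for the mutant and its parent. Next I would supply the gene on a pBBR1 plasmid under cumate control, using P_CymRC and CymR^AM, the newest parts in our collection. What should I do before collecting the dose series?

Change the repressor first. CymR^AM carries S110G and A171V, which on pBBR1 raise uninduced expression and narrow the titration range, so your zero dose could already supply useful enzyme.

1. Restore both Ser110 and Ala171. Keep P_CymRC and the remaining engineered cassette, including the codon-optimized repressor gene. This version is called CymR^GV.
2. Compare it with the evolved and canonical circuits, using GFP on the same backbone. Expect it to be tightest, although copy number or repressor abundance could change that.
3. Run a solvent control and cumate from a few micromolar to about 200 µM, going higher if output is still rising. Calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600). Assess baseline, maximum and graded range separately.
4. Blot for your enzyme in uninduced cells, then assay its product against the deletion strain. Undetectable enzyme can still make product. If that matters, integrate a single copy and retest.
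5. Grow empty-circuit and circuit-free backbone controls, each with and without cumate, because the repressor itself may affect physiology.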